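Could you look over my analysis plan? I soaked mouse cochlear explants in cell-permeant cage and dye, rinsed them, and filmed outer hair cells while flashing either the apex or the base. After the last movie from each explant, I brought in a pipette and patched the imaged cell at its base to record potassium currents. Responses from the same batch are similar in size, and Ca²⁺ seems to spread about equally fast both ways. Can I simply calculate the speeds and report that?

Yes, go ahead. Patching is a concern when a whole-cell pipette is attached during uncaging, because it can slow and skew the spread, probably by supplying fresh Ca²⁺-binding cage. Your pipette arrived after imaging, so it cannot have affected the movies.

Normalize each pixel as (F − F₀)/F₀, where F₀ is its average before the flash. Fit axial distance against half-rise time, and compare the slopes for the two directions within each batch. Report the difference with its confidence interval, since similar speeds do not exclude a small asymmetry.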